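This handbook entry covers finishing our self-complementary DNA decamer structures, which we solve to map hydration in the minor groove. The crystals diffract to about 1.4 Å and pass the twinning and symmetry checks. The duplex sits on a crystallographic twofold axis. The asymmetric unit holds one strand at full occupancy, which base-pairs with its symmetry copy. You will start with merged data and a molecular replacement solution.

1. Build the single strand in the measured cell, because the twofold generates its real partner. A temporary supercell helps when a fractionally occupied molecule overlaps its mate, but these strands are fully present and lie side by side, leaving nothing to disentangle.

2. Add waters at normal contours with symmetry displayed, so that none is entered twice. Give a water exactly on the axis an occupancy of 0.5, since symmetry doubles it.

3. Refine against the data as indexed, checking geometry, R-free and difference peaks to catch building errors.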